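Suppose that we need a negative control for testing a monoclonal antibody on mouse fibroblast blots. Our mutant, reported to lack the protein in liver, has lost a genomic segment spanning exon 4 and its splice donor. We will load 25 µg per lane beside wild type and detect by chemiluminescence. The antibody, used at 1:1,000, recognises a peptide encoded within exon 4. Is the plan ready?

A blank from one tissue is being trusted in another. That can fail when a change only hinders production, leaving a remainder for a sensitive test to find. Similarly, an unusual kinase can stay substantially active after the single substitution meant to disable it.

For a remainder to appear here, the cells must still be able to make what the antibody binds. The Atchoum splice allele of GCN2 keeps every coding exon, and its fibroblasts contain the protein despite reported absence from macrophages, probably because some usable message is still assembled.

Our mutant, however, lacks the DNA encoding the epitope. No splicing pattern in any cell type can restore it, so a band in that lane would be nonspecific. Run the blot as planned, with the mutant as the negative control.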